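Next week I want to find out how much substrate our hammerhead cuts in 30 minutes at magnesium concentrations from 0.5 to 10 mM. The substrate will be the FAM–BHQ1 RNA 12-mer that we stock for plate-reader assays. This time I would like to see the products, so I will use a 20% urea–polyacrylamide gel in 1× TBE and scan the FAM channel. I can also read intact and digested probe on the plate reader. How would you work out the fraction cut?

I would calibrate the bands on the gel itself, and avoid carrying over a plate-reader ratio unchecked. On this type of gel, an intact FAM–BHQ1 12-mer can give more than half the signal of its cleavage product, while quenching in solution is probably much stronger. Applying a factor such as seven would then report half cleavage as roughly a fifth. Leaving the bands uncorrected errs the other way, giving roughly three fifths.

Begin with active-ribozyme, inactive-ribozyme and ribozyme-free lanes, so that you can identify the bands by position. At 10 mM magnesium, collect a time course in reaction buffer from zero until the product stops increasing. Load it beside your magnesium series with equal probe in each lane. Scan before any staining, stay in the detector's linear range and subtract background.

Next, divide the plateau product intensity by the time-zero intact intensity to obtain f. If some substrate survives, use the intact intensity lost as the divisor. For each magnesium concentration, take the product signal P and intact signal S and calculate P/(P + f × S). That denominator should be about the same in all equally loaded lanes.

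To see whether the plate-reader ratio would have served, read equimolar intact and fully cleaved probe in reaction buffer. Stop both reactions before making a 50:50 mixture, then run all three and scan unstained. If the gel and solution brightness ratios match, the solution factor is adequate. If they differ, keep the gel factor and confirm that the mixture comes out near 50%. If quenching is poor in solution too, check the probe's purity and design.

This comparison tells you whether quenching changes in the gel. It cannot tell you why, and you do not need the cause to proceed. Plot the fractions calculated with your gel factor against magnesium concentration.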